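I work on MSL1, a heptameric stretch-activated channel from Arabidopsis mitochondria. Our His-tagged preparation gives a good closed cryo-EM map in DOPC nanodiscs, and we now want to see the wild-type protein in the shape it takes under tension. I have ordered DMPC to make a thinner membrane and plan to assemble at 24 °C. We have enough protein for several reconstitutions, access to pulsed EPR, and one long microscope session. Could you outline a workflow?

A quick DMPC map could show another closed channel and wrongly persuade you that lipids cannot shift MSL1. Bulk bilayer thickness is an unreliable guide inside a nanodisc. E. coli MscL stays closed in DMPC and DOPC discs, yet flattens and expands in long, saturated DSPC assembled far below its 55 °C melting point. Too few lipids stretched across a fixed area may generate tension. That mechanism is unproven and the evidence covers only MscL, so test it on your channel before imaging.

1. Make DSPC your first candidate, with DOPC in the same scaffold as the control.
2. Dissolve each lipid in buffer with 20 mM cholate and 0.05% DDM. Start near a 1:1:80 molar ratio of channel, untagged MSP1D1 and lipid. Check that several lipid rings fit around MSL1. You may need a larger scaffold, which can assemble less reliably.
3. Incubate for 40 minutes at room temperature, remove detergent with adsorbent beads overnight at 4 °C, and purify by nickel affinity. Resist warming or adding lipid, since either might weaken the effect.
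4. Spin-label a functionally tolerant site on a moving helix and measure DEER distances, reducing pump efficiency to limit multispin artifacts.
5. Normalize each measured distribution P and the simulated closed distribution Q to sum to one. Calculate the overlap, Σ√(PQ), and the earth mover's distance, Σ|F_P − F_Q|Δr, where F is cumulative and Δr is the bin width. Commit your session to a sample with reproducibly lower overlap and greater distance than the control.
6. Collect generously and classify without symmetry first, seeking flattened side views and wider pores. Heterogeneity may limit you to placing helices.
7. Check by hydrogen-deuterium exchange for increased uptake around the pore entrance.

Call any widened structure expanded, because widening alone does not establish full opening.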